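Why would rough handling improve a stain? Arabidopsis leaf hairs knocked loose by vortexing take up Toluidine Blue O within minutes, while those freed by gentle stirring need about an hour. Injury probably gives the dye a way in, so the healthier hairs seem short of pectin.

Tadpole tails offer another example. Their notochord, a stiff internal rod, stains well for RNA just after amputation and poorly once wound tissue seals it. In both, what looks like a difference in contents can be a difference in entry. Keep that in mind as we turn to your proposal.

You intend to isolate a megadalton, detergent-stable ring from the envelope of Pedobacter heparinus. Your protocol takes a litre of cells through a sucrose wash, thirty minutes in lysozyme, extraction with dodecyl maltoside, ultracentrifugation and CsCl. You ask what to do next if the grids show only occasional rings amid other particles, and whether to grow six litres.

I would first examine the moment when you ask an enzyme to work inside an unopened structure. Poor entry leaves substrate behind, and scaling up preserves the proportion left. Your cells are the sealed tail, with lysozyme outside and peptidoglycan within. The particular trouble in these bacteria is that wall remnants probably gather OmpA-like proteins into particles that travel with the rings. Six litres could simply give you more of both, and persuade you that the rings are scarce.

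Those stains are rescued by longer treatments, but you are free to dismantle your specimen. Dissolve the cells in 1% dodecyl maltoside first, clarify, and spin for 40 minutes at 140,000 × g. Resuspend in detergent buffer with 500 mM NaCl, 5 mM EDTA and 0.5 mg/mL lysozyme. Allow 15 minutes at 37 °C, then repeat the spin to shed the released proteins. I can't promise success in your species, so divide one litre between the two orders and bring me both gels.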